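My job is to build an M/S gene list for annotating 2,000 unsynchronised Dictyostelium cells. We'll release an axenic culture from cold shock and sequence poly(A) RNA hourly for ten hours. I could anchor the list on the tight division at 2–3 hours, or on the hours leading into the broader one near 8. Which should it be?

The tidier event is also the one nearest the treatment that imposed the order. Whatever forces cells into step can disturb what they express, and messages needed for an event may be gone by the time I see it.

In this system few ordinary M/S markers rise before the first division, probably an effect of the cold, and growth transcripts are cresting by 3 hours. Anchoring there would tend to give my G2 cells the highest mitotic scores.

I'll accept looser synchrony and use the lead-in to the second division, keeping genes that peak at 5–7 hours and are significantly higher than at 3. Hours 0–2 stay out, however mitotic the annotations at 1 hour look. As the windows are provisional, I'll check them against cluster markers from the unsynchronised cells. The finished list should climb before the second division, drop by about 8 hours, and not be dominated by ribosomal genes.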